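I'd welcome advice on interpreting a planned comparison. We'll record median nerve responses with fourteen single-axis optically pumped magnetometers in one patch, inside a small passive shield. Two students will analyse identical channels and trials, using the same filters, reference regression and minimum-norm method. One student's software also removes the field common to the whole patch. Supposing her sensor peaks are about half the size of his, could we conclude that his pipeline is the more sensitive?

Different trial rejection would ordinarily be the first worry, but both students will use identical data. The difficulty is that you are treating the size of an output as its detectability. An operation that discards a heavily contaminated part of a measurement loses whatever signal was in that part, yet what remains may stand out much better.

Her extra step is first-order homogeneous field correction. The discarded part is the uniform field, which contains some brain signal because your patch is small, and can contain a great deal of interference even after regression. His peaks could thus be twice as high while sitting on much more than twice the noise. You would then standardise on the less sensitive pipeline, and risk poorer localisation too.

Make hers the provisional default, since halved amplitudes are quite compatible with a better signal-to-noise ratio (SNR). Confirm that she removes bad channels beforehand, applies the same projection to the lead field, and inverts at rank eleven if all fourteen sensors survive. Then ask both students to take the mean over 3 ms at the N20m, subtract the mean from −200 to −100 ms, and divide the absolute result by that baseline's standard deviation. They should do this at sensor and source levels, ideally reserving separate trials for the final report. Adopt her pipeline if its SNR is higher across participants and its maximum sits near the central sulcus.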